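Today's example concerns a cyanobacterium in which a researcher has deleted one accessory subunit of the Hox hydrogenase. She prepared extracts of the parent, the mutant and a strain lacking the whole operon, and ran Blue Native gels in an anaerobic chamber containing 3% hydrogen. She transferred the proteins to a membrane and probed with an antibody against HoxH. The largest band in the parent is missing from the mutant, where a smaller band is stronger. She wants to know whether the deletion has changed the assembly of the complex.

Before we interpret a missing band, let us ask what produces the signal. If this were an activity stain, the chamber atmosphere would worry me. Hydrogenases need hydrogen to reduce the dye, and oxidized [NiFe] enzymes also use it to regain activity. A few percent supplies roughly thirtyfold less than the pure gas, which can leave an intact, major complex unstained. For an inventory of active forms, we would stain in a sealed vessel under 100% H2.

Here, however, the signal comes from an antibody bound to HoxH on a membrane. The antibody binds whether or not the enzyme is turning over, so a shortage of substrate cannot hide a band. She can read this blot in the ordinary way, and she has no reason to repeat it under different gas.

First, she checks that the operon deletion lane is blank at both positions, which establishes that the bands are specific. Second, she confirms equal loading and even transfer with a total protein stain, looking especially at the top of the membrane, because large complexes can transfer poorly. Third, she chooses an exposure that does not saturate and calculates each band's share of the HoxH signal in its lane. Fourth, she estimates apparent masses from native markers and compares them with sums of subunit masses, allowing for repeated subunits. Finally, she repeats the experiment with independent cultures and, ideally, a complemented mutant.

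If those checks hold, HoxH has moved from a larger species into a smaller one, and that supports a change in assembly or stability. She should keep the proposed compositions tentative, since different complexes can migrate together and fragile ones can come apart during electrophoresis. Antibodies against the other subunits would help her refine them. For the question she asked, this redistribution of protein is the right kind of evidence.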